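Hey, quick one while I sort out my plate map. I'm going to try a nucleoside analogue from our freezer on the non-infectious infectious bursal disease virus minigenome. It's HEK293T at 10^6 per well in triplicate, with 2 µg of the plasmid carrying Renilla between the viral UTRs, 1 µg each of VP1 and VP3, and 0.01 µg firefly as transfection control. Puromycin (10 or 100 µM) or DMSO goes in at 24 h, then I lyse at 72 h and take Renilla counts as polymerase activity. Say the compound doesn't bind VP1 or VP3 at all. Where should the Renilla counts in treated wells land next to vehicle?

I'm picturing one of these cells at 24 hours. It has taken up the plasmids, is making VP1 and VP3, and has begun to accumulate Renilla. Then puromycin arrives. It is a nucleoside analogue, but what it mimics is the aminoacyl end of a tRNA. Within minutes, ribosomes attach it to growing chains and release them unfinished, so production of both luciferases and both viral proteins falls without any binding to VP1 or VP3.

Is the dose enough to matter? Your 10 µM is about 5 µg/mL, above the 1–2 µg/mL commonly used to kill unprotected HEK293T, and 100 µM should nearly stop translation. Over the following hours the cell fills with truncated proteins, and over the next day or two it rounds up, detaches and dies. Its existing Renilla decays or leaks out, while vehicle cells get another 48 hours of expression. A puromycin resistance cassette could soften this, particularly at 10 µM, so I'd check the plasmid backbones.

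I also wonder about direct inhibition of the Renilla enzyme, but I have no particular reason to expect it, and little drug would remain after removing the medium and diluting the lysate. The loss of expression dwarfs it. Firefly won't rescue the measurement either, because it collapses too, and a ratio of two weak signals with different half-lives could move either way.

I'd expect Renilla counts far below vehicle at both doses, roughly a few percent or less at 10 µM and near background at 100 µM. That would look like potent polymerase inhibition while telling you nothing about the polymerase. I'd pick another analogue, or keep puromycin only as a translation-shutoff control. For a real candidate, add wells for viability, constitutively expressed Renilla and no VP1, and interpret only doses that spare the cells and the constitutive signal.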